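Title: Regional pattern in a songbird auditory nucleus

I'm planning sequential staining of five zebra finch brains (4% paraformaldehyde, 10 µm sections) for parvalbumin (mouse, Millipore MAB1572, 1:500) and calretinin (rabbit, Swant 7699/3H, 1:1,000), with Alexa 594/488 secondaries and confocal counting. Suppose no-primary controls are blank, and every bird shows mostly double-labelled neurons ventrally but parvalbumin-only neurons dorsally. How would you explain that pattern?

These antibodies are used mostly on mammalian brain, and transferring them to a finch assumes that the target epitopes are conserved and that no other avian protein presents a similar one. Blank no-primary controls exclude appreciable autofluorescence and nonspecific secondary binding, but cannot show what the primaries recognise. The most credible off-target for a calretinin antiserum is its relative calbindin, which could make parvalbumin neurons appear to contain calretinin.

To create this pattern, however, the cross-reaction would have to give convincing cell-body staining in most ventral neurons while sparing dorsal ones. Calretinin is strongly conserved between birds and mammals, whereas calbindin is a much more distant paralogue in both, so there is little reason for the antiserum to lose its selectivity. Parvalbumin is also conserved and readily detected in aldehyde-fixed avian auditory neurons. Finch tissue therefore has the properties that the method needs, and off-target binding is an unlikely explanation.

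Sequential staining could also produce false overlap through secondary cross-reaction or channel bleed-through. Here the primaries come from different hosts and the dyes are well separated. The dorsal neurons also provide an internal control: if parvalbumin staining generated the calretinin signal, comparably bright dorsal cells would appear double-labelled too.

The likeliest explanation is a real regional difference in expression. Most labelled ventral neurons contain both proteins, while dorsal neurons contain parvalbumin with little or no detectable calretinin. Such coexpression is well established in avian auditory pathways, even though these markers largely label separate populations in rodent cortex. The pattern supports neurochemically distinct subdivisions, possibly with different inputs or calcium-buffering demands, although staining alone does not establish their function.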